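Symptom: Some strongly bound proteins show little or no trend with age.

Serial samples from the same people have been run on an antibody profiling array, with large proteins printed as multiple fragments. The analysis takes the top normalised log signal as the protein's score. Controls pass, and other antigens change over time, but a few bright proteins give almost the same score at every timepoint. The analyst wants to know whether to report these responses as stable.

Most people first check whether the top fragment switches between timepoints, and trust the score if it does not. That check misses an important cause. A dominant fragment that reached a biological plateau or the assay ceiling early will always come first, and the score will ignore whatever happens beneath it.

To diagnose the problem, find out whether the fragments move together.

1. Retrieve the normalised log signals for all fragments. For each person and protein, compute the Pearson correlation across timepoints for every pair.
2. Average over pairs and people, because a short series gives unreliable individual correlations.
3. Use proteins near background as the reference. Real antigens should generally correlate better, so flag bright ones that do not.
4. Plot each fragment against age and examine raw intensities for saturation. A high, level trace above changing traces indicates masking. If the traces are parallel, or one unsaturated fragment responds among silent ones, the existing score can stand.

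If you find masking, correct it as follows.

5. Keep the dominant fragment, which may hold the strongest real response. Where possible, apply human monoclonal antibodies of unrelated specificity to the array. If they fail to bind it, nonspecific capture is less likely.
6. Replace the score with (x₁ + … + xₖ)/k, the mean log signal of all k fragments. Use the same fragments at every timepoint and leave single-spot proteins as they are. When one of three fragments is fixed and the other two rise equally below it, the mean shows two thirds of their rise, while the maximum shows none.
7. Overlay the trends for the mean, the maximum and the separate fragments. Averaging reduces masking without removing it, so if the protein still appears almost flat, add separate results for the dominant region and the remainder.

Experience with this fault is confined to one protein family, and saturation remains a suspected explanation. Complete the diagnosis on your own data before changing the score.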